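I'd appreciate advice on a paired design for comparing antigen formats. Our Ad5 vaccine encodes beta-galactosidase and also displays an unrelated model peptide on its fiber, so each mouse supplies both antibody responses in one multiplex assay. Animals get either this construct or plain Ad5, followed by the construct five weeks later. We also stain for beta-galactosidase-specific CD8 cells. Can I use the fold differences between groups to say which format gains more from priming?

Those ratios could rank the formats wrongly, because plain Ad5 may push their denominators in opposite directions. Mice that have met Ad5 usually make weaker antibody and CD8 responses to its encoded antigen, or none, so the beta-galactosidase gain will probably look too large. Antibodies against a fiber epitope can hold steady or increase, so the peptide's gain may look too small.

Start by adding animals that receive buffer and then the construct, with identical timing, route and construct dose. For each analyte, subtract their mean log response from that of the twice-immunized animals. Compare the formats on these gains, using a group-by-analyte interaction with mouse as a random effect.

Next, subtract the buffer-first mean from the plain-Ad5-first mean. Report two-sided confidence intervals separately for each antibody, for CD8 cells and, if you add a challenge, for protection. Confirm exposure with anti-vector titers, and flag readings below detection.

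Treat my predictions as things to verify, since laboratories have reached different answers. Even encoded antigens occasionally draw more antibody after Ad5 exposure, Friend virus antigens being an unexplained example.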